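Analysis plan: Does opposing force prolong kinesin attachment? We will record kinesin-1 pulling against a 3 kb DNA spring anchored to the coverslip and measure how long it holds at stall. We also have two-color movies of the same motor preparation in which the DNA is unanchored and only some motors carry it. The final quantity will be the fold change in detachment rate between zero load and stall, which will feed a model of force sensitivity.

The choice of zero-load reference could change our conclusion, so we will settle it first. Motors with unanchored DNA look like the ideal control because their drag is negligible. Yet slowly diffusing DNA probably promotes rebinding between frames, which can inflate durations by roughly a third to a half. Under tension, recoil exposes detachments as backward slips, so the two assays may count different events.

We will fit DNA-bearing and bare motors separately with a common minimum duration and bootstrap their ratio. In the anchored records, each resolved slip will end an attachment. We will state the smallest detectable slip and apply no cargo correction to these records.

Taking each rate as the reciprocal of mean duration, we will calculate k_stall/k_zero = τ_zero/τ_stall with both references and report them side by side. A reference inflated by half raises this fold change by half, which could conceal a real stabilization by force.

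The rebinding explanation is indirect and the size is uncertain. We will test whether shorter DNA brings the two references closer, and we will flag any conclusion that holds for only one.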